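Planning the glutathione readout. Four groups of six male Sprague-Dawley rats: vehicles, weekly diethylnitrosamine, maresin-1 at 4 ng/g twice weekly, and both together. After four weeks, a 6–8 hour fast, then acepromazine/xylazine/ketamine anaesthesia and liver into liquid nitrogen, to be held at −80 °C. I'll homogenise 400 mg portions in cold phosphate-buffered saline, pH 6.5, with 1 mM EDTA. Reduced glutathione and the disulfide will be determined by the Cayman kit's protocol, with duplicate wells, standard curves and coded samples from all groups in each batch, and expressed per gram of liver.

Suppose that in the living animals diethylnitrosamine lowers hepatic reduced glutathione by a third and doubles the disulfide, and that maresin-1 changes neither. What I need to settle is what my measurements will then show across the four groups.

The kit recycles glutathione with glutathione reductase and reads the colour formed from DTNB. Deproteinated extract gives total glutathione, an aliquot masked with 2-vinylpyridine gives the disulfide, and reduced glutathione is the total minus twice the disulfide.

Could uneven loss during processing create group differences? Snap freezing, cold mildly acidic buffer, EDTA and prompt deproteination all limit oxidation and enzymatic breakdown. With coded samples from every group in each batch, remaining handling losses should add scatter without favouring a group, and should be small beside a one-third fall. A little oxidation in all samples may raise the disulfide baseline and soften its fold change, but won't reverse the pattern.

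My measurements should therefore fall into two pairs. Vehicle and maresin-1 alone will be alike. Diethylnitrosamine alone and the combination will both show about two-thirds of control reduced glutathione per gram and up to roughly twice the disulfide, bringing their reduced-to-disulfide ratio down towards a third of control. Maresin-1 will show no rescue beyond ordinary variation among six rats.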